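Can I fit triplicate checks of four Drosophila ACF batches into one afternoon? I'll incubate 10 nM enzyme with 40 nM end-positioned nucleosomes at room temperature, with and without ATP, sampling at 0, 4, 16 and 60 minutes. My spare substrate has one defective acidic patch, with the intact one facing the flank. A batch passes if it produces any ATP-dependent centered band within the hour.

Spontaneous sliding might seem a source of false passes, but your lanes without ATP would expose it.

You are stopping a reaction that may be far from finished, which misleads whenever the last sample is taken for the final state. At this enzyme ratio, your nucleosomes can look settled at the center and still creep toward the far end over the following days.

That may well happen in your tubes, but your criterion concerns only the first hour. A batch that has produced a centered band has passed, wherever the octamers go afterward. Schedule all three replicates for the afternoon, stop at 60 minutes, and score each against its no-ATP partner.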